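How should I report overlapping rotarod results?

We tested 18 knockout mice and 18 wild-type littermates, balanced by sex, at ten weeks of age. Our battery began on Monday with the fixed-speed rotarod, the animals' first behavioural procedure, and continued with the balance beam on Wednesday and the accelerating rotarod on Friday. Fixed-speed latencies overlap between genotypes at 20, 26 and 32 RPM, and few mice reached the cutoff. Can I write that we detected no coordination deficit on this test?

Yes, you can. The time to hesitate over matching latencies is when the mice have been on a rod before. Staying on depends on learned skill as well as coordination, so mutants with a few earlier sessions behind them may have caught up with controls, even if those sessions used another protocol. Such a result needs checking in naive animals or on an unfamiliar task.

Your fixed-speed test was the first procedure these mice underwent. The beam and the accelerating rod came afterwards and cannot have affected Monday's data, so you need no extra cohort and no caveat about earlier training.

Analyse the latencies as usual, with genotype, sex and speed as factors and repeated measurements grouped by mouse. Look at individual trials and at each sex before pooling. Give the genotype difference with its confidence interval, so that readers can see how large an impairment remains compatible with the data. If the analysis agrees with your impression, write: "At ten weeks, we detected no coordination deficit on the fixed-speed rotarod at 20 to 32 RPM."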